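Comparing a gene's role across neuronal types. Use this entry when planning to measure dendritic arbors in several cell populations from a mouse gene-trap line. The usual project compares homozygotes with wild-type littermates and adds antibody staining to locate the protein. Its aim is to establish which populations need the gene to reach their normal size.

1. Treat normal-looking cells as unresolved, however severe the defects elsewhere. In retina, the Sema6a LacZ trap appears to spare OFF starburst cells, whose area falls by nearly half at two weeks after deletion. Incomplete inactivation is the presumed reason. Other traps must be assessed individually.
2. Test necessity with a germline deletion. This matters most, because it asks directly whether cells can manage without the gene. Confirm protein loss by western blot with a validated reagent and a positive control.
3. Match background, age and labeling across wild types and both homozygous mutants, so those differences cannot masquerade as allele effects.
4. Image whole cells, especially where dendrites leave the soma, because central planes can miss protein.
5. Recheck unstained populations across development with a tagged allele or single-cell sequencing. Whole-cell negatives at the relevant ages can stand when a knockout-validated antibody and RNA data agree.
6. Choose the allele that answers your question. Keep the trap if it matches the deletion, or if a rescuable defect is all you need. Otherwise, work with the deletion.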